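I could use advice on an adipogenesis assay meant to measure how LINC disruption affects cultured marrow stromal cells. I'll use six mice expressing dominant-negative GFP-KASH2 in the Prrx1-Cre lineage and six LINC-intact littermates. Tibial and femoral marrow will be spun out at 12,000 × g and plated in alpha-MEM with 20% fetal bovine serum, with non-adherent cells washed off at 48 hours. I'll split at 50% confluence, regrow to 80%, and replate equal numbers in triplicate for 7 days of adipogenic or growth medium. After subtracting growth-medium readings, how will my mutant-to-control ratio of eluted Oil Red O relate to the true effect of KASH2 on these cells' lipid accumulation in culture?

The ratio should be a reasonable estimate of the effect in culture. You are replating equal numbers, subtracting staining that occurs without induction, and comparing littermates handled identically.

It would be pulled towards one if extraction killed the KASH2 cells and unrecombined cells took over. That requires strong selective killing, though. Prrx1-Cre targets most of the stromal lineage in these limb bones, so escapers start as a minority. If, for illustration, they were a tenth, roughly 90% of the KASH2 cells would have to be selectively lost just to make the culture half unaffected. KASH2 uncouples the nucleus from the cytoskeleton while leaving the lamina and plasma membrane in place, and gives little reason to expect such losses from a brief spin. Nuclear-rim GFP at replating will also show you that the cells are there.

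I would take the ratio at face value, averaging the triplicates and treating six mice per group as your replicates. Within its confidence interval, 0.7 would mean about 30% less induced lipid, and a value near one would mean little effect at seven days.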